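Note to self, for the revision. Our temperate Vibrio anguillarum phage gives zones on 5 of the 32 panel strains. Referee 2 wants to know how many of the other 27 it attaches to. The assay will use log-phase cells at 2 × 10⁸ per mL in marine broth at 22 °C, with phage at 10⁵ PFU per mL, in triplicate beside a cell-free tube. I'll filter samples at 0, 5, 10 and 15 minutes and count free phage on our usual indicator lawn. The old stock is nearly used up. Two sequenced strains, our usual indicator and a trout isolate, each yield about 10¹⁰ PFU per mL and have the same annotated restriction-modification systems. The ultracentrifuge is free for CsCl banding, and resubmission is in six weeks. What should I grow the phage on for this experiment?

The indicator is the obvious host, so could growing the phage there give me the wrong count of strains that bind it? Host methylation comes to mind first, and matching annotations don't prove matching activity. But restriction acts after DNA entry, and I'm measuring particles disappearing from the liquid. A phage that attaches and is then restricted still counts as attached. The survivors only have to plate on the indicator, which favors growing them there.

Could lysate debris, vesicles or soluble receptor interfere? Going from 10¹⁰ to 10⁵ PFU per mL dilutes them 100,000-fold, and the cell-free tube will show any continuing inactivation or filter loss. CsCl would buy me almost nothing and could damage particles. A resident prophage from the propagation host might contaminate the stock, but one from the indicator shouldn't plaque on its own immune parent. One from the trout isolate might, so switching adds a small risk with no gain in yield.

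That leaves whether every plaque I count comes from the phage I added. The panel strains may carry prophages, and immunity from a related one could be why some give no zone. At 2 × 10⁸ cells per mL, just one released particle per 2,000 cells would equal my input. If those plaque on the indicator, they could mask real adsorption, with tidy triplicates and a normal cell-free tube. I don't know that any strain does this, and neither a different host nor banding would prevent it, but finding out takes only one extra plate per strain.

I'm confident about the host. I'll grow the phage on the usual indicator and use clarified, filtered lysate without CsCl. Alongside each strain's assay, I'll run a tube of cells with no added phage and plate its 15-minute filtrate on the indicator.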